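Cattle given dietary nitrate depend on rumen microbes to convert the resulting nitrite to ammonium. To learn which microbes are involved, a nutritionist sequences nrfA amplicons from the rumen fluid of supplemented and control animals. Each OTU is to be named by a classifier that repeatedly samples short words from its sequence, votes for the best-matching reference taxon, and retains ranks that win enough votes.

Votes follow gene similarity, but a label's support is the sum of votes beneath it. Because nrfA moves between organisms, one gene clade can span several phyla. Suppose three such phyla share the votes equally. Each gets one third, misses a 50% cutoff, and leaves only Bacteria. Their shared clade would receive the whole sum.

Therefore, assign each reference copy a clade from a protein tree and prefix every rank, from `CladeX_Bacteria` to `CladeX_Genus`. Reclassify, report the clade with the deepest supported taxon, and check accuracy on held-out references.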